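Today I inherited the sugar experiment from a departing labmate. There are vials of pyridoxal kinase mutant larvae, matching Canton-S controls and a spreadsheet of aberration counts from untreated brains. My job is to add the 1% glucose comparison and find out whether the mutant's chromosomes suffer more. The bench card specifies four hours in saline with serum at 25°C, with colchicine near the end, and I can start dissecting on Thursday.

What catches my eye is that one dish combines this mutation with glucose. That pairing leaves around 40% of dividing cells with spindles despite colchicine, so following the card faithfully would arrest my groups unequally.

I will put 1.7 mM tyrosine into all four groups from the first minute, which should roughly halve the resistance. That means 0.31 mg/mL, dissolved in warm 0.7% NaCl and cooled before I add 10% fetal bovine serum. Brains get 2 mL, colchicine goes in to 10 µM at 2.5 hours, and hypotonic treatment and fixation follow at four hours. Pyridoxal phosphate is tempting because it improves arrest too, but it prevents breaks, so I will save it for rescue.

I will aim for 800 metaphases across at least eight brains per group, expressing each brain's aberrations per 100 metaphases. Anaphases and parallel tubulin staining will reveal the remaining escape. Tyrosine seems not to shift breakage, but that rests on little evidence, so I will also score mutants given glucose without it.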